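A designer of folded DNA particles would naturally assume that if some sulfur-modified nucleotides protect against serum enzymes, more will protect better. In fact, heavily modified strands can still be synthesized but misfold and degrade, possibly through weaker base pairing. An early step can thus look successful well after a modification has begun to ruin the final product.

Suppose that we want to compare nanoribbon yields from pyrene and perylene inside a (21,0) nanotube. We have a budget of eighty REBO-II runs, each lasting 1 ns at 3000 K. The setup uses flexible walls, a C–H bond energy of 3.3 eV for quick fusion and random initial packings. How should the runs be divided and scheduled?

Replication assumes that this heavy modification gives the wanted product. Bond weakening resembles sulfur substitution, fusion resembles strand synthesis, and staying flat resembles folding. In the narrower (18,0) tube, ribbons require about 3.7–4.0 eV, because weaker bonds leave too little hydrogen capping the edges, and the carbon curls. If that holds here, both precursors could appear equally poor.

Spend the first sixteen runs locating the window, which may move with diameter. From standard parameters, raise the attractive C–H exponent from 1.4344 Å⁻¹ to 1.50–1.57 in steps of 0.01 for each precursor, with 1.54 (3.8 eV) as the leading candidate. Judge by hexagons, flatness and retained hydrogen, provisionally about 0.3 per guest carbon. Only then divide the remaining runs equally, using fresh packings at the chosen settings.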